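A proton current that reverses at the wrong voltage is easily dismissed as spurious. In tiny, monocyte-like immune-suppressing cells from mouse tumours, however, electrical leak distorts genuine currents. Likewise, immune cells called Thetis cells are counted by the marker RORγt, although one subset makes so little that many go uncounted. Both definitions exclude their own atypical members.

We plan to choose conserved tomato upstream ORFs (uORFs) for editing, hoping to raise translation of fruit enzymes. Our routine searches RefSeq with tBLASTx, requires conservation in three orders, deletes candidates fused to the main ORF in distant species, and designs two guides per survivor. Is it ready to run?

Not while one unexamined trait can disqualify a target, since real cases sharing that trait vanish together. Constant separation is our marker, and genes with fused splice variants are our dim cells. We would discard useful targets as misannotated protein ends.

A genuine regulator, the S-adenosylmethionine decarboxylase uORF, appears fused in up to about a quarter of homologous transcripts across flowering plants. Widespread minority fusion therefore doesn't establish misannotation. Amend the routine:

1. Calculate fused / (fused + separate), using at least ten transcripts.
2. Set aside ratios of 0.3 or more, after confirming that known regulators pass in your database release.
3. Label candidates just below 0.3 unresolved, because suspected protein fragments score there too.
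4. Before ordering their guides, compare native and uORF-frameshifted leaders in a reporter.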